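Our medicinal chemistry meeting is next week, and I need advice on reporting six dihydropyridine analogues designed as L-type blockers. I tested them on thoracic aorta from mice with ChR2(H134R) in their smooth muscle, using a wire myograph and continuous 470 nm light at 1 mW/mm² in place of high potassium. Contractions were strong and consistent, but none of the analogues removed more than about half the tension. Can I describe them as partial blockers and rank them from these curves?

Calling them partial blockers could mislabel compounds that shut the channel completely. At your intensity, expect roughly half the contraction to survive full L-type block, apparently sustained by calcium flowing through ChR2. Such light can also alkalinize the muscle.

Before ranking anything, find the light level at which a known blocker works fully. Measure irradiance at the ring, then record seven-minute plateaus between 0.01 and 7 mW/mm², mostly below 0.2. Repeat with 1 µM nifedipine, checking that it virtually eliminates KCl contraction. Fit both curves with T = Tmax/[1 + (EL50/I)^s], where EL50 is the intensity I giving half-maximal tension and s is the slope.

Choose an intensity safely within the range where 1 − T(nifedipine)/T(control) is at least 0.95. Something near 0.05 mW/mm² is plausible, but your mouse line and rig must decide. Anything above 0.1 needs an intracellular pH check.

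Rerun the analogues there on fresh rings beside nifedipine, accepting the smaller contractions. Check their stability in blue light, and confirm the leaders by recording calcium currents.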